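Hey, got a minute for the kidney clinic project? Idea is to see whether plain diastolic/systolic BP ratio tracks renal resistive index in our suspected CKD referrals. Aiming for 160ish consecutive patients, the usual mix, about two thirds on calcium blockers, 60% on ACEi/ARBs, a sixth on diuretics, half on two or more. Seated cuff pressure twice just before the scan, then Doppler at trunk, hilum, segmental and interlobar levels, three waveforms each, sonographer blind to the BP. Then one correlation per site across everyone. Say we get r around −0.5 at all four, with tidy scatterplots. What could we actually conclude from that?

The obvious reading is that a lower diastolic/systolic ratio goes with a higher resistive index, and that makes physical sense. The index is one minus end-diastolic over peak systolic velocity, so a more pulsatile pressure should give a more pulsatile flow.

The thing I'd wonder about is the medication, since those drugs affect both pressure and renal vascular tone. To manufacture your correlation, though, they'd have to push patients' ratios down and their indices up together, by a lot relative to the spread between people. They mostly lower systolic and diastolic pressure together, so the ratio moves much less than either, and their effects on the index are generally modest and vary by class. With overlapping regimens, that might nudge r, but it's very unlikely to create −0.5. Any drug effect that works through pressure pulsatility is part of the relationship you're measuring anyway. You're also taking both readings minutes apart, on the same treatment, in just the sort of patients you want to describe.

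So the straightforward reading holds. You could conclude that the cuff ratio has a moderate inverse correlation with resistive index in your suspected CKD referrals on their usual treatment, consistently from trunk to interlobar level. With 160 patients, the 95% interval would be roughly −0.6 to −0.4. That's about a quarter of the variance, so the ratio does track the index, though too loosely to replace an individual's Doppler.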